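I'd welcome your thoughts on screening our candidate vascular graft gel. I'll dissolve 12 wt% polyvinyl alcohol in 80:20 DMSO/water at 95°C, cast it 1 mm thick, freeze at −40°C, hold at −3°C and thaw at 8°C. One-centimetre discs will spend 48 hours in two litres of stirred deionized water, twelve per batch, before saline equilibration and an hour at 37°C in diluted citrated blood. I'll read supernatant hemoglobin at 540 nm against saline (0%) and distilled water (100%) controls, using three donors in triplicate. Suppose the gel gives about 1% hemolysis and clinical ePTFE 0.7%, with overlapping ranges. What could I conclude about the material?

You could conclude that the washed gel is non-hemolytic under these conditions and performs much like clinical ePTFE. Both fall below the usual 2% cutoff, and with three donors and overlapping ranges, I wouldn't read anything into the 0.3-point gap.

Could leftover DMSO be contributing? Each disc is about 0.08 ml, so twelve carry roughly 0.7 ml of DMSO into two litres, giving around 0.04% at equilibrium. A molecule that small diffuses out of a 1 mm gel within an hour or so, which makes 48 hours ample, and the saline step dilutes it further. Damaging red cells in an hour takes concentrations of at least several percent, about a hundred times higher. Besides, solvent damage would push hemolysis up, and your reading is already low.

So I'd report about 1% hemolysis against 0.7% for ePTFE and count this screen as passed. The gel is ready for the platelet adhesion, coagulation and complement tests that come next for a graft material.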